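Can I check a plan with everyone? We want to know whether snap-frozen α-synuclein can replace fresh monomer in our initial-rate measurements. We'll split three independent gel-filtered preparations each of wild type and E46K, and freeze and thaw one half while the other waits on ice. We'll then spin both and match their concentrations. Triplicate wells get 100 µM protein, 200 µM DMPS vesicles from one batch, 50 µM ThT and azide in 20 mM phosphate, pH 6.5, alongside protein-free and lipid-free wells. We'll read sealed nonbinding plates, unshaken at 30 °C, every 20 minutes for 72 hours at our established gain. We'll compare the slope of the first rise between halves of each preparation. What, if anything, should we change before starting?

The comparison is between halves of the same preparation, with matched concentrations and one vesicle batch, so most preparation and lipid differences should cancel. At two lipids per protein, the vesicles should be covered while plenty of monomer remains free. In dilute phosphate at pH 6.5 without shaking, that favours lipid-induced aggregation over aggregation in bulk solution.

ThT brightens when its internal rotation is restricted, so the slope reflects how quickly dye-binding sites appear and how brightly dye emits there. Anionic DMPS can also bind this cationic dye, but that should mainly add an offset, and the protein-free wells will show drift. Protein coating and warming may shift the lipid background early on, although both halves should settle alike, ahead of a sustained rise.

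Freezing could create small aggregates that survive the spin and bind dye or seed growth. If they change the slope, however, that is exactly the failure this experiment is meant to detect. Starting fluorescence and the lipid-free wells would help interpret it. The half on ice could also age, but a single freeze and thaw needs only a short wait.

E46K fibrils may give different fluorescence per unit mass from wild-type fibrils. That would complicate a comparison between variants, whereas here each is compared with itself. They may also form more slowly, but an initial slope does not require a plateau, and 72 hours is a reasonable window.

As for hidden signal, 50 µM ThT absorbs some excitation light, but equally in both halves, and any azide effect is likewise shared. The established gain makes detector saturation unlikely, while sealing and nonbinding plastic limit evaporation and surface nucleation.

I would run the plan unchanged. When analysing it, I would average the triplicates and judge the three frozen-to-fresh slope ratios for each variant against the difference the lab can tolerate, since preparations are the independent units. I am fairly confident this will expose a practically important freezing effect, though a subtle one could escape.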